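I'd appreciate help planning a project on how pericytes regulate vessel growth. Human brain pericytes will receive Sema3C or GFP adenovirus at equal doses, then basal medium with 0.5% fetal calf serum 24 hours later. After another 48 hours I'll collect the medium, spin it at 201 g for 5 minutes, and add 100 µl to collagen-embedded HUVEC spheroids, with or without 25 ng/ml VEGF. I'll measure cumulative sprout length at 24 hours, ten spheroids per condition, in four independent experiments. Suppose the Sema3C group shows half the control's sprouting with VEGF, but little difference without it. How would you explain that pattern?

Conditioned medium carries everything the pericytes secrete, so the comparison depends on what differs between the two batches. Infection could release cytokines that affect sprouting, but both groups receive the same adenoviral dose, and the medium change removes most of the inoculum. Infection products, serum and nutrient depletion should therefore be largely shared. For another factor to explain a halving, it would have to be specific to Sema3C expression and strongly inhibitory, whereas Sema3C itself is secreted, deliberately overproduced and has receptors on HUVECs.

The best explanation is that pericyte-derived Sema3C restrains VEGF-driven sprouting. Class 3 semaphorins act through neuropilins and plexins, here most likely neuropilin-1 and plexin D1, to weaken integrin adhesion and collapse the actin protrusions that tip cells need to invade collagen. Without VEGF, spheroids in low serum sprout little, leaving little to inhibit, so the pattern need not imply a direct block of the VEGF receptor. Average the ten spheroids within each experiment and test the Sema3C-by-VEGF interaction across the four experiments.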